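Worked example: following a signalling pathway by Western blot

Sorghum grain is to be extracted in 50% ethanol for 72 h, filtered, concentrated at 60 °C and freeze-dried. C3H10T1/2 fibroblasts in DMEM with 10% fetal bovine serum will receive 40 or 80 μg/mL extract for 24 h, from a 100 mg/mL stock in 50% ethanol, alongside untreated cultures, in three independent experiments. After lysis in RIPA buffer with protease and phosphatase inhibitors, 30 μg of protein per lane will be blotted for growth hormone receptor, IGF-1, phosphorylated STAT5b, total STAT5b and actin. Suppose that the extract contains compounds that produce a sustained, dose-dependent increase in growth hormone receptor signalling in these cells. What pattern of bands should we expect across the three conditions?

If I imagine these blots misleading me despite even actin and clean untreated lanes, the first unseen difference I find is the solvent, since only treated cultures receive ethanol. The top dose is a 1,250-fold dilution of a 50% stock, giving 0.04% ethanol, or about 7 mM, and the lower dose gives half that. It would have to activate this pathway appreciably to imitate the extract. Ethanol effects on growth hormone signalling generally need higher concentrations and tend to be inhibitory, so I think this is unlikely. A matched vehicle is easy to add, but it doesn't alter my prediction.

Could I miss a real response by looking at 24 hours? STAT5 phosphorylation after a hormone pulse often fades quickly through SOCS feedback, which none of these controls would reveal. Here, though, the increase is stipulated to be sustained, and the phosphatase inhibitors should preserve it through lysis.

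I also wonder whether every band must follow pathway activity. IGF-1 is secreted, so the lysate holds only the portion still in the cells, which may give a faint band. That pool should nevertheless tend to rise with sustained production. Receptor abundance is less predictable, because signalling can increase without extra receptor, and activation promotes its turnover. Neither point undermines phosphorylated STAT5b as the main readout.

I therefore expect phosphorylated STAT5b to be weakest in untreated cells, stronger at 40 μg/mL and strongest at 80 μg/mL, with the same ordering after normalisation to total STAT5b. IGF-1 should rise in that order too, while actin stays constant and total STAT5b changes little. The receptor band will also strengthen if the extract works by increasing receptor expression, but a flat receptor band would be compatible with increased signalling.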